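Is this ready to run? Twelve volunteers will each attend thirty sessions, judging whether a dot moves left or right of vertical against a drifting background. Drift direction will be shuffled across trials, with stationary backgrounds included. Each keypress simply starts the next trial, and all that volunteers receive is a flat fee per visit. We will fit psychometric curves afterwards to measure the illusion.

A motion aftereffect building up over the session is the familiar objection, and shuffling the directions answers it. Thirty sessions of biased judgments also bring to mind a problem from animal training, where subjects learn to offset any bias that costs them reward. A monkey paid for true direction gradually underreports its illusion, even when ambiguous trials pay randomly, so its reward boundary has to track an online estimate of its perceptual bias.

That learning needs some signal that one answer was better than the other. Your volunteers get none: either key brings the next trial, and the fee is the same whatever they report. Nothing tells them that their errors are one-sided, and compensating would earn them nothing. You have no reward boundary to adjust, so run the sessions as written and fit the curves afterwards, measuring each shift against the stationary condition.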